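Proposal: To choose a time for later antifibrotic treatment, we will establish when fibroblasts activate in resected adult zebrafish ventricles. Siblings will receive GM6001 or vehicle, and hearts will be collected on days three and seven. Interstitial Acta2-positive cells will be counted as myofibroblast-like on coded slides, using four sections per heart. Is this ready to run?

Review: Observer bias is the usual objection to manual counts, but coding the slides deals with it. My concern is that a single sign defines the cell type, far from where that sign was validated. Under new conditions, other things can acquire it and join the tally. Pinkness normally identifies root nodules that house symbiotic bacteria, yet chickpeas given the hormone cytokinin can make uninfected ones that turn pink too.

Here the sign comes from mammalian hearts, and the drug supplies the impostors. The extra interstitial Acta2-positive cells under GM6001 lack a col1a2 fibroblast reporter. Separately, fibroblasts in regenerating fish hearts activate with no detectable rise in acta2. You could schedule treatment around the wrong cells and miss the real response.

Please revise before starting. Acta2 cannot date fibroblast activation in this model, and "myofibroblast-like" still implies that it can. Use col1a2 reporter fish, with fli1a to distinguish endocardium, and add uninjured controls. On both days, count fibroblasts and measure postnb and fn1a/b within them. Choose your treatment time from those measurements.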